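Dear student,

Seeing the enzyme mix USER II cut free hairpin adapters in ligation buffer, you might conclude that it will work in a finished DNA ligation. Yet there it cuts little of the product until the DNA is purified. Something carried over probably inhibits it, though nobody knows what.

Similarly, when blood plasma is digested with the protease Alcalase, heavier loading gives proportionally less cleavage, as if the protein were inhibitory. Small solutes, possibly salts, are responsible, and dialysis removes the effect. In both cases, what arrives with the material limits the result. Now consider your plan.

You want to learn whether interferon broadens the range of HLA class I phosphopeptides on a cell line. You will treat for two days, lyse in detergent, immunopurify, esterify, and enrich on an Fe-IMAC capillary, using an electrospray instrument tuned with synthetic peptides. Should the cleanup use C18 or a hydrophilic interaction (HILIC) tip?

Your tuning peptides, like the free adapter, show only how things go without the sample's baggage. Ionization takes the enzyme's place, and detergents and polymers that survive C18 probably suppress it. Faint peptides would vanish, and unequal carryover could pass for an interferon effect. Dialysis is no answer here, since your peptides would escape with the small solutes. C18 also has a fault of its own, in that it can lose hydrophilic peptides.

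Choose HILIC, and spike standards before cleanup, because the supporting evidence is slight. Load and wash in 90% acetonitrile with 20 mM ammonium formate, pH 3, and elute twice with 100 µL of 50% acetonitrile/0.2% acetic acid. DNA can co-purify and block the capillary, so lyse with 100 U/mL Benzonase and 2 mM MgCl₂, remembering that EDTA ties up magnesium. Finally, esterify twice for 15 minutes, as an hour brings more side products.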